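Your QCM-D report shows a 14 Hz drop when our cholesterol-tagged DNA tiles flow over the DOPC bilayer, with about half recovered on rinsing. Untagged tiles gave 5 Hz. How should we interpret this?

The tiles most likely bind through cholesterol, on top of substantial nonspecific adsorption. The extra 9 Hz is only a rough measure of the tag's contribution, because the two binding modes need not add and the signal includes trapped water.

The roughly 7 Hz surviving the rinse probably represents anchored tiles, provided the trace levelled off and the untagged signal washed away. If the untagged 5 Hz persisted too, the evidence for stable anchoring is weak.

The background could reflect magnesium bridging DNA to DOPC, bilayer defects or a buffer mismatch. Check that the bilayer gave about a 25 Hz drop with dissipation below 1 × 10⁻⁶, then repeat both samples with a buffer blank, less magnesium and 150 mM NaCl, if the tiles tolerate it. Compare the plateaus after rinsing.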